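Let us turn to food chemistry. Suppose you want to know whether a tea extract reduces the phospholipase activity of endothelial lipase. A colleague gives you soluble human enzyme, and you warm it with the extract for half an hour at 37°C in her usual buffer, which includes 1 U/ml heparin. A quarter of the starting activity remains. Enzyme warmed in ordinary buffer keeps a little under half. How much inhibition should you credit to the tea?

The quick answer, about 40%, could give the tea credit for doing nothing. Soluble endothelial lipase loses activity by itself at body temperature, and heparin can hurry that along. You may remember that heparin stabilizes lipoprotein lipase, or that it shields endothelial lipase from ANGPTL3. Neither fact means that it keeps this enzyme stable.

Take working half-lives of 25 minutes without heparin and 15 with it. The fraction left is one half raised to the power of time divided by half-life. Thirty minutes in heparin is two half-lives, so you expect a quarter to remain before any tea enters the tube.

What you need is a tube with the same heparin, the same solvent and the same warm half hour, lacking only the extract. Divide the extract tube's activity by that tube's activity and subtract from one. Run the equivalent pair without heparin too. Those working half-lives have only narrow support, at one dose with unpurified enzyme, and your two extract-free tubes will show how much heparin matters in your hands.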